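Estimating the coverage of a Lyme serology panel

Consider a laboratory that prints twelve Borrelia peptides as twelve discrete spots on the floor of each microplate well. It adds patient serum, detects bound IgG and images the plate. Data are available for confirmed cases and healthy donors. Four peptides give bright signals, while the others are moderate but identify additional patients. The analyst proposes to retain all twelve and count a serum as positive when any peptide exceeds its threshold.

The proposal is sound. Coverage becomes unreliable when several peptides are blended into one coating at a fixed total. A serum then tends to read lower than on its best peptide alone, even with abundant antigen, and moderate responses may be lost. The likely explanation is that an antibody seldom finds a matching neighbor for its second arm. Laboratories report differing outcomes for small blends, so any blend needs its own cutoff and a comparison with its members on the same sera.

In this assay, however, each peptide occupies a discrete spot. Its neighbors are copies of itself, regardless of how many other spots lie in the well, so there is no such reason to discard the moderate peptides.

Proceed in the ordinary way. Subtract background from each spot and set each peptide's threshold from the healthy donors. Calculate sensitivity as the fraction of confirmed cases with at least one positive spot. Calculate specificity for the whole panel, since twelve spots offer twelve chances of a false positive, and confirm both figures on independent sera.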